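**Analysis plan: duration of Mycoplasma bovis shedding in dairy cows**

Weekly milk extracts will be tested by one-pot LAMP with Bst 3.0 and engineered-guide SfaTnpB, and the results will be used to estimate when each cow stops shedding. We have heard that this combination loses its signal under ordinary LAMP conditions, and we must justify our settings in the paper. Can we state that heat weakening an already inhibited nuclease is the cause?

We can present it as the favoured explanation for much of the loss from 60 °C upward, though not as established. It leaves the failure near 54 °C unaccounted for, since SfaTnpB alone functions there. We will state outright that primers and polymerase together inhibit the nuclease, that full-strength reactions amplify without signal at 54–65 °C, and that diluted, primer-reduced ones detect best at 46–48 °C. Missed positives would shorten apparent shedding. We will therefore derive durations from fluorescence calls at 48 °C, using 1.2 μl primer mix per 35 μl, and report the detection limit alongside them.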